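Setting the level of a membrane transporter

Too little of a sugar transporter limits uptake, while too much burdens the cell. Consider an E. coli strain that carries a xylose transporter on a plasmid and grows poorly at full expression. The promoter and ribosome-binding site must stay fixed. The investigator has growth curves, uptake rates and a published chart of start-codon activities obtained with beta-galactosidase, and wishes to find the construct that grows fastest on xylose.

The choice should be made by screening the transporter gene directly. Initiation depends partly on the coding region, so activities charted for another protein may be wrong severalfold in either direction. Neither matching the upstream sequence nor keeping to canonical starts guarantees the same order.

The investigator therefore randomizes all three bases of the transporter's start codon and compares individual clones with the parent on xylose. When a fraction f of variants is acceptable, n clones contain one with probability 1 − (1 − f)^n. Fast growers are sequenced and confirmed by reconstruction, however weak their codons appear on the chart.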